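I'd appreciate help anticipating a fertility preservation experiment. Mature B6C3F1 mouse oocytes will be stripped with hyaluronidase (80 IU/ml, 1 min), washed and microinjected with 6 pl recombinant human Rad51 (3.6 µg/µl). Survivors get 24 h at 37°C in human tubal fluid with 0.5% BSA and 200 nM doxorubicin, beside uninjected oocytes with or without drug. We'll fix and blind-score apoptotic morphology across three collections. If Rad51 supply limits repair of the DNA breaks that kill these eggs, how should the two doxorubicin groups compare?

Only the Rad51 group is pierced and loaded with fluid, so it is worth asking whether injection alone could alter drug sensitivity. Six picolitres is roughly 3% of an oocyte's volume, and the 22 pg delivered is roughly 0.1% of its total protein. Those are small disturbances, whereas the added Rad51, at roughly 2–3 µM, is a substantial dose of one repair factor. Puncture damage mostly causes prompt lysis, before drug exposure, and lingering injury would tend to increase death, working against a rescue. Losing a few fragile eggs at injection is also unlikely to produce marked resistance to a day of doxorubicin. A buffer-injected group would document this, but the prediction stays the same.

If Rad51 supply is limiting, the injected oocytes should repair more breaks and show clearly less apoptotic fragmentation at 24 hours than uninjected oocytes given doxorubicin. Expect that direction across the three collections, with death falling towards the drug-free level, though probably not reaching it while damage continues.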